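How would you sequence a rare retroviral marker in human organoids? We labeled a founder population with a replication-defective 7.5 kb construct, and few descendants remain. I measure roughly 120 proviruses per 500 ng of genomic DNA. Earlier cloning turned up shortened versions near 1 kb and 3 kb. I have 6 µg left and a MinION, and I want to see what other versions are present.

The standard advice is to amplify separate size fractions, on the grounds that gains of, say, 1.9 and 1.5 per cycle produce a roughly 10,000-fold imbalance after forty cycles. Those gains are guesses, however, and the result is a poor guide to PCR that is regularly purified and restarted. With four rounds of ten cycles, expect your 7.5 kb product alongside the smaller ones.

I would prepare about six reactions independently.

1. Give 500 ng six cycles in 50 µl with outer primers and LongAmp Taq, then do a 1.0× bead purification.
2. Add unique molecular identifiers (UMIs) and universal tails to both ends through two nested cycles. Follow with 0.9× beads in a buffer that preferentially retains DNA above 1.5–2 kb.
3. Put the entire product through ten universal-primer cycles, each with ten minutes of extension at 65°C.
4. Bind to 1.0× beads, wash, elute in 30 µl, and start a fresh reaction with 10 µl. Stop after round four. Do not combine the rounds to save time, because the new reagents and artifact removal are probably what keep long templates going.
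5. Inspect a gel, remembering that brightness reflects mass. Work out ligation input from fmol ≈ 1,515 × ng / mean bp.
6. Sequence without filtering out short targets. Bin by UMI pair, drop chimeric combinations, and seek around 15 reads per bin.
7. Combine consensuses of similar length that exceed 99.5% identity. Several UMIs can descend from one provirus, so infer multiple copies only when a sequence appears in separate reactions.

You might recover around fifteen original copies per reaction, and nearly identical ones will be indistinguishable. The evidence for this schedule is limited, so check your deduplicated lengths against some limiting-dilution PCRs, bearing in mind that those also miss long templates. Turn to fractionation only if the long class actually disappears.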